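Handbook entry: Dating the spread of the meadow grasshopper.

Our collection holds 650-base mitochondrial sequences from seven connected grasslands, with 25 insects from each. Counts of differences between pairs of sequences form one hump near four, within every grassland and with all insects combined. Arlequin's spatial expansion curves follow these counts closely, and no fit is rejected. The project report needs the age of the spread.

Use the fitted τ and its bootstrap interval.

1. File the plots with the estimates, because they justify this choice. An accepted fit can mislead when there are two nonzero peaks and τ follows only one. Here the same single peak appears locally and overall, so simulating successive expansions is unnecessary.

2. Calculate years = τ × g/(2μ × 650), because τ measures mutational time. Here g is generation time in years and μ is the rate per site per generation.

3. Convert the interval limits too, across grasslands and plausible rates, because age varies inversely with rate.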